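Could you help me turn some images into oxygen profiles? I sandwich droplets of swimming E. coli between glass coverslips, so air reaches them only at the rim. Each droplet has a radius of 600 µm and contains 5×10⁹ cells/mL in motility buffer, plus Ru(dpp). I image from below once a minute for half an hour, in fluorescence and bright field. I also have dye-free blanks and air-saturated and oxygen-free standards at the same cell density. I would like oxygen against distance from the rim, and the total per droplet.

You can apply your calibration across the whole droplet.

That becomes unsafe when respiration exhausts the central oxygen. E. coli then stop swimming and settle into a layer that dims the dye from below, which reads as extra oxygen. This requires a radius larger than the penetration length, L = √(D·c_sat/(k·n)).

Take diffusivity D as 2×10⁻⁵ cm²/s, saturation c_sat as 1.5×10¹⁷ molecules/mL and uptake k in buffer as 4×10⁴ molecules per cell per second. At your density n, L is about 1.2 mm, twice your radius. Oxygen reaches the centre, so the cells stay suspended, just as they are in your standards.

1. Subtract the dye-free background from the droplet images and both standards.

2. Trace the rim in each bright-field frame and average the fluorescence in rings, all the way to the centre. Flag any dense band of cells at the air interface, since it may scatter light.

3. Divide each ring's intensity by the air-saturated signal to obtain F. Do the same for the oxygen-free standard to obtain F₀.

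4. Calculate c/c_sat = (F₀/F − 1)/(F₀ − 1). This assumes linear Stern–Volmer quenching, which you can check with a standard at an intermediate oxygen level. Use an empirical curve if it deviates.

5. Plot the result against distance from the rim. Leave the outermost value as measured, because slow transfer across the interface can keep it below saturation.

6. Multiply each ring's concentration by its area and the gap between the coverslips, then add up all the rings for the total.

Expect a shallow decline from rim to centre, with oxygen present throughout.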